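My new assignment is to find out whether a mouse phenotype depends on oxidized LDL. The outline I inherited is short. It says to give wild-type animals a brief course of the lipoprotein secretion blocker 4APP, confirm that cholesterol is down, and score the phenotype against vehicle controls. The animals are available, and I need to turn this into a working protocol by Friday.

What would I conclude if the phenotype stayed the same? With this outline, I could conclude very little. The mice will keep oxidizing their residual LDL. Half the particles, each about twice as oxidized, would leave exposure near 100% of vehicle, and I would never have tested the hypothesis.

So I need a pilot whose endpoint is oxidized LDL per volume of plasma, especially as support for that offset comes only from short dosing in one strain. I will protect samples at once with EDTA and antioxidants, then probe equal volumes for oxidized phospholipid (E06) and apolipoprotein B (apoB) beside native and oxidized standards. Replicate precision and vehicle scatter will set my cutoff. Dividing by apoB would hide the total, so I will keep that ratio separate.

If the total holds steady, I will add mice lacking the oxidase Nox2, giving each genotype its own vehicle group. Should the phenotype then change, I will attempt rescue with oxidized versus native LDL at matched apoB, first checking the native batch for oxidation.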